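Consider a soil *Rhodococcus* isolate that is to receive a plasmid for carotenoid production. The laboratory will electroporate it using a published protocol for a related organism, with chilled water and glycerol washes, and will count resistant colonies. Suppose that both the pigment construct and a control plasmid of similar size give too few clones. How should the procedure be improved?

Raising the voltage or adding DNA leaves one assumption unexamined, which is that cold washing helps. Fresh *Nocardia cholesterolicum* NRRL 5767 gives far more transformants from room-temperature preparations than from ice-cold ones, though the contribution of temperature has not been isolated in parallel preparations. Whether this *Rhodococcus* behaves similarly has to be tested.

Divide one culture equally, and wash one half cold and the other at room temperature. Do this whether or not the cells clump. Resuspend both in the same volume, because clumps make optical density unreliable for matching them. Use identical final chilling, DNA, pulse and recovery, and give each half a no-DNA control. Count colonies, verify several by PCR and repeat with independent cultures.

A consistent difference shows that temperature matters, without revealing why. If both halves do badly, temperature remains a possible factor while you check DNA, growth stage, pulse and selection. Adopt room-temperature washes only if they repeatedly give more confirmed transformants, however either suspension looks.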